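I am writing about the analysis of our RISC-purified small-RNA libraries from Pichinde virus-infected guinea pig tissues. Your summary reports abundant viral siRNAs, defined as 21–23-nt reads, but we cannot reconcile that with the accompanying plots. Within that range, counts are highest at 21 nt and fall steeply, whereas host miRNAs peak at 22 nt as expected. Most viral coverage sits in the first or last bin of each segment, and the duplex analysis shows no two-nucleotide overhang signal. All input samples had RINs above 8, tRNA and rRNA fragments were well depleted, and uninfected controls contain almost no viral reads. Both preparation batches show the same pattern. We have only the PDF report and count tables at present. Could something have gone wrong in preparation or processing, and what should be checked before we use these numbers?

Yes, I suspect the siRNA counts include viral mRNA 5′ fragments. In the related LCMV, these carry a non-templated G, peak at 20 nt, spill into your window and survive RISC purification, yet appear largely Dicer-independent. Pichinde may differ. Your controls argue against degradation or failed purification. Request the FASTQs, BAMs and pipeline settings, then check these in order.

1. Retrim and remap against host and virus together, allowing three soft-clipped bases, since end-to-end alignment can hide the G. Arenavirus ends are conserved and complementary, so keep multimappers, counting each once.
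2. Plot viral lengths from 15 to 40 nt, including clipped bases.
3. Inspect terminal reads by position, strand and sequence. Flag any extra 5′ G (a trailing C in reverse-strand records).
4. Count with and without flagged reads, as some may be Dicer products. Don't mask the termini, where likely siRNAs also concentrate.

Unless the remainder shows a peak near 22 nt on both strands and two-nucleotide overhangs, call them virus-derived small RNAs.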